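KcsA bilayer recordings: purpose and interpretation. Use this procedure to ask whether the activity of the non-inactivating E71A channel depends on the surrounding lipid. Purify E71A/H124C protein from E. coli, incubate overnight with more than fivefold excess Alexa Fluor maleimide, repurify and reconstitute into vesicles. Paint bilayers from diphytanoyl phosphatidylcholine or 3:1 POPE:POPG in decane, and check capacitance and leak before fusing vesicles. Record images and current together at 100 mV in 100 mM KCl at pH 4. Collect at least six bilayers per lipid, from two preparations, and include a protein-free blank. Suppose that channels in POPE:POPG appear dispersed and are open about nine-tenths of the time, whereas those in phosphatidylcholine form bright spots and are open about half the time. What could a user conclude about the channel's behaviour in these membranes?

My first thought is that residue 124 lies near the intracellular gate and its pH sensor, so a cysteine and dye there could alter opening. But the same labelled protein goes into both membranes, and in POPE:POPG it is open nine-tenths of the time, as I would expect of E71A at pH 4. The label would have to impair gating selectively in phosphatidylcholine to create the contrast. That seems unlikely, although it could shift the exact numbers.

I also wonder whether the bright spots explain the lower activity. The membranes differ in charge, headgroup and acyl chains, and anionic lipid can favour KcsA opening directly. Clustering and reduced opening could therefore be separate consequences of changing the lipid. This limits the mechanism I can claim while leaving the lipid dependence intact.

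I would conclude that this labelled E71A channel's activity and distribution both depend on the membrane. It is dispersed and almost always open in POPE:POPG, and apparently clustered and open about half the time in diphytanoyl phosphatidylcholine, despite lacking normal inactivation. I could not conclude that clustering causes the closures, or say which lipid property is responsible.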